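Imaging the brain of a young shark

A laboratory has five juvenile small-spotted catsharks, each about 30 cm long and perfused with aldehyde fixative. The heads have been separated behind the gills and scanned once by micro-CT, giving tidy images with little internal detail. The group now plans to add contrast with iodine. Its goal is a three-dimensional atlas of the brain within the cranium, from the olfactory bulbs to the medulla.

The most important step comes before the head touches stain: remove both lenses. Left in, they accumulate iodine until they harden the X-ray beam, producing streaks and dark bands that can lower the apparent density of nearby brain. Nothing in the first scans foretells this, and reference standards cannot undo it. The advice rests on limited observation, and how far values shift is unknown.

**Dissection.** Work on a damp specimen. Open a small slit along the border of the cornea, cut the lens free of its suspensory ligament and accommodatory muscle, and raise it out without dragging on the eye. Repeat on the other side. Both eye cups remain in their sockets so that the optic nerves and brain are not displaced. The cranium needs no opening, as stain finds its way in through the skin, nostrils, mouth and cut surface.

**Immersion.** Stir each head at room temperature in 300 mL of water containing 1% iodine and 2% potassium iodide (w/v). Supply fresh solution every second day, and allow ten days initially.

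**Timing.** Establish the true duration on one head.

1. At every change, image the head, air and water under the same settings.
2. Express grey values g as HU = 1000 × (g − g_water)/(g_water − g_air).
3. Superimpose the images on the unstained scan and search around the orbits for streaking.
4. Take profiles through the olfactory bulbs, telencephalon, cerebellum and medulla, bypassing the ventricles.
5. Record border steepness, mean contrast between brain and cavity, and the brain's interquartile range.
6. Finish when the most sluggish region is distinct, strongly contrasted and past its maximum range. A central trough suggests incomplete penetration, although myelination also contributes.

**Interpretation.** Anterior parts may overstain before thick ones fill. The resulting images suit segmentation, but brightness need not reflect composition alone. Expect unbuffered stain to reduce widths by very roughly 15%, and state each region's loss as 100 × (initial width − final width)/initial width. Where dissection is forbidden, keep the lenses and be wary of values near them. Bigger or armoured heads require separate penetration trials.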